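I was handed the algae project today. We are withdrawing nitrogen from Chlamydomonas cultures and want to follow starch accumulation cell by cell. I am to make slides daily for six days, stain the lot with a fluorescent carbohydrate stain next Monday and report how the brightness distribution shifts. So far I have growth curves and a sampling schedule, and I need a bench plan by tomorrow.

My main decision is how the slides spend the week. I instinctively want methanol at −20 °C to stop the carbohydrate escaping, but would it escape? That worry belongs to glycogen, and starch grains are insoluble in cold water. Worse, Toxoplasma amylopectin gives weaker periodic acid–Schiff fluorescence when fixed and kept that way. If algae behave similarly, I could see the overall rise while scoring modest early deposits as background.

So I will fix each day's slides in 4% paraformaldehyde in phosphate-buffered saline for 30 minutes, then leave them in the saline alone at 4 °C. They will all share one staining run, exposure and set of thresholds.

I am borrowing a qualitative observation from another organism, so I will prepare methanol duplicates of one sample and keep their values out of the main series. Chlorophyll fluoresces red and methanol extracts it, which means each fixation needs its own unstained control. I also don't know how long slides last in buffer. Comparing early and late staining of spares from one sample should reveal any drift.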